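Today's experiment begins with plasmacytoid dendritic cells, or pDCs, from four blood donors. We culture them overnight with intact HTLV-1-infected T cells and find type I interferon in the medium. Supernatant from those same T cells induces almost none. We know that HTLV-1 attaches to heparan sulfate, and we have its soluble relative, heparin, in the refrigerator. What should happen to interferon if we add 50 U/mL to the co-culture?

You should predict a rise. A decoy has to reach the virus, and these virions are embedded in a matrix on the infected cell. They are probably sheltered there, while heparin's long, charged chains tether the matrix to the pDC. That bridge is an inference, and the evidence is thin, so titrate the dose to find the size of your own effect.

Mix 20,000 cells of each type, with and without heparin for every donor, and ask three separate questions.

First, do more cells touch? Label the infected cells, use low-adherence plates, and harvest gently at four to five hours. Fix, stain for CD123, and count true pairs by imaging flow cytometry. Divide pairs by the sum of pairs and single cells of both types.

Second, is there more interferon at 20 to 24 hours? If contacts and interferon both rise, while heparin leaves the response to a soluble TLR7 agonist alone, you have support for adhesion.

Third, does transmission change? Use reporter T cells to find out, because it can stay level while sensing climbs.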